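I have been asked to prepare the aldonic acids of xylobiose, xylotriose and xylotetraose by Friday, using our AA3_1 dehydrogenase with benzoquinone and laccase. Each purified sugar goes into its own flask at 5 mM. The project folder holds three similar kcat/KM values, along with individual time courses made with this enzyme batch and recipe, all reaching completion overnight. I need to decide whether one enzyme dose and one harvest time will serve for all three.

What could make these data a poor guide? Similar efficiencies, and even similar individual progress curves, can mislead when several chain lengths compete for the same enzyme. The longer ones may then go first, by more than the constants suggest. For a pooled feed I would have to track every sugar and acid in the pool during partial conversion.

Here, though, each flask holds one sugar, so there is no competition between chain lengths. The existing time courses describe exactly the reactions I am about to run, and I can plan from them as usual. A mixture experiment would add nothing to this job.

I will use the recorded enzyme dose per micromole in all three flasks and keep the benzoquinone, laccase, buffer and aeration as before. I will take the harvest time from the slowest curve and add a small margin, since kcat/KM alone does not set the time to completion. One overnight incubation should do. Before the workup, I will make the routine chromatographic check for leftover sugar.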